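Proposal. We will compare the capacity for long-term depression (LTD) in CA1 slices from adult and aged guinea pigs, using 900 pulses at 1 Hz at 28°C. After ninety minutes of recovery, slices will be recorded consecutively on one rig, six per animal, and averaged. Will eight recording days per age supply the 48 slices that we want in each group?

Review. This arithmetic assumes that slow and fast preparations are equally ready from the outset. Where readiness comes late, early measurements register delay as deficiency. Normal mouse slices infected with prions likewise show no neuron loss at endpoints adapted from quicker, genetically altered slices.

Your first recordings each day could therefore depress the aged average disproportionately, suggesting lost capacity.

In rats, 1 Hz LTD takes hours after dissection to emerge, longer with age, and the early age gap mostly closes later. Guinea pigs need checking, so pilot both ages to locate their plateaus. Meanwhile, budget for trains at 5–7 hours, balanced across ages. That allows about two slices daily, so 48 slices means 24 days per age, analysed with slices nested within animals.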